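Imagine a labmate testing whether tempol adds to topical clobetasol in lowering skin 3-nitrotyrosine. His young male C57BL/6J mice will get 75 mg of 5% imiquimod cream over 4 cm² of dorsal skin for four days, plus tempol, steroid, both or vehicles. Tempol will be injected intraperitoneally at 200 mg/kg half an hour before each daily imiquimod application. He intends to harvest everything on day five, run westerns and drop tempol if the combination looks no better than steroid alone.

Move the blot harvest to about 30 minutes after a tempol or saline injection in all four arms. With tempol alone on this schedule, the signal is down by then and has returned to diseased levels a day later. His day-five samples could make tempol appear to contribute nothing, despite its reducing macrophage influx and discomfort behaviors when given daily.

The vehicle and steroid-only mice need saline injections on the same timetable as the tempol mice. Time since imiquimod, and since steroid or its vehicle, should also agree across arms. He can manage this on day four by rotating through the groups, injecting at intervals long enough for one dissection, and snap-freezing each sample as it comes off.

After normalizing whole-lane signal to GAPDH, he should first compare tempol alone with vehicles to see its early effect. Whether it adds anything on top of clobetasol is the open question. He should decide that by comparing the combination with steroid plus saline, both collected at 30 minutes, and state the interval with the result.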